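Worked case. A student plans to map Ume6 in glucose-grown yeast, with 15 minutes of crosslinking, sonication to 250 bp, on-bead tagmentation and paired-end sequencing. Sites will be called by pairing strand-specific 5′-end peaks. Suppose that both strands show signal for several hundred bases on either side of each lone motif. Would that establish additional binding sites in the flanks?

The inference assumes that every sequenced piece contains the point being sought. Wherever captured material is cut again and the pieces remain together, neighbouring material is reported as though it had been captured in its own right.

Tn5 probably does this here, holding flanking DNA to the crosslinked piece during washing. Tagmented inserts also run longer. A single site can therefore produce mixed strands and wide shoulders, and the proposed extra sites could be imaginary.

Tagmentation resolves positions worse than ligation, so the student should purify the ChIP DNA and ligate adapters to its sonicated ends. After background subtraction, she should add forward ends left of the motif to reverse ends right of it, and divide by all ends in the window. A single site should score near 1, whereas 0.5 means complete mixing. Only flanking signal that forms its own strand pairs in the ligated library is worth pursuing as another site.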